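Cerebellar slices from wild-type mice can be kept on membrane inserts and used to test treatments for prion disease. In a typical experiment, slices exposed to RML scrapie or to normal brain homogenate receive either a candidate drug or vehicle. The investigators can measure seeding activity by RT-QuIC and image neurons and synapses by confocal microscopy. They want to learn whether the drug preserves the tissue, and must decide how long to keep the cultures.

**1. When should the slices be compared, and why?**

Start from the time when neurons die in animals of the same genotype infected with the same strain. Wild-type slices can keep roughly that pace. For CD1 tissue and RML, prion load levels off at around 11 weeks, but detectable degeneration takes about 20. Harvest on days 28, 56, 84, 112, 140 and 168, assign most replicates to the last two dates, and make day 168 primary. Merely doubling the six-week endpoint used for overexpressing tissue can leave the drug with no damage to prevent.

**2. What must be arranged and tracked along the way?**

Healthy cultures can last the required 24 weeks, but poor ones may die, so prepare a backup batch. Three 1 mL changes a week consume 72 mL of dosed medium per insert, plus overage.

Fit log10 seeding activity in untreated infected slices to y = M/(1 + exp(−k(t − h))), where t is time, M the maximum, k the rate constant and h the midpoint. Take h + ln(19)/k, when the curve reaches 95% of M, as the plateau date. Check protease-resistant prion protein too, since the measures can diverge late. Provisionally expect degeneration nine to ten weeks after the plateau.

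**3. How is protection judged?**

Measure Rbfox3 and Syn1 stained area in confocal projections of the granule layer, averaging three fields per slice. Gliosis is an unreliable early warning, possibly because culture itself activates glia. First confirm that untreated infected slices have lost signal against age-matched mocks, and only then assess the drug. Without that loss, the experiment is inconclusive, although overlap on days 84–112 is expected and is no reason to stop.

This timing rests on little evidence, and subtle loss could begin sooner. Shorten the schedule only if your own pilot shows that. Other strains, regions and species need their own dates.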